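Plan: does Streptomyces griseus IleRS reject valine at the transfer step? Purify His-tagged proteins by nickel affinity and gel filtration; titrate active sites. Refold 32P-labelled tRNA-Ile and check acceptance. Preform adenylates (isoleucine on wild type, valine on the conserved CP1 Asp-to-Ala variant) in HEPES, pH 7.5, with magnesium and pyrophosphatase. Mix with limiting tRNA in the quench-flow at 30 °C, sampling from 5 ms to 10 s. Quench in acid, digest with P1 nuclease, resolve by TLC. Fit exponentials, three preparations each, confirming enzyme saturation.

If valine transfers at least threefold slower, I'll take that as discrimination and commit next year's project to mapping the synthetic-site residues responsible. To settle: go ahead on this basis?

Preformed adenylate and limiting tRNA should isolate transfer from amino acid activation and product release, while confirmed saturation addresses slow binding. Poorly folded tRNA is covered by the acceptance check. Acid preserves the aminoacyl ester, and P1 digestion with TLC measures the charged fraction directly. Valyl-adenylate may hydrolyse more readily than the cognate intermediate, but modest losses should matter little while loaded enzyme remains saturating.

The comparison itself is less secure, because the amino acid and the protein change together. Treating the CP1 variant as wild type for transfer assumes that the editing and synthetic sites behave independently, an expectation drawn mainly from the Escherichia coli enzyme. The S. griseus enzyme belongs to the divergent, eukaryote-like IleRS group. Although the sites are far apart, CP1 is inserted into the catalytic domain and helps accommodate the tRNA's mobile 3′ end. A threefold effect of the substitution is therefore plausible and would look exactly like discrimination against valine. Active-site titration would not reveal it, since that counts functional sites without measuring their transfer rate.

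Conservation of the aspartate likewise does not guarantee that replacing it silences editing in this enzyme. Residual hydrolysis of Val-tRNA could lower the plateau or produce a rise and fall, distorting a single-exponential fit and potentially hiding slow transfer. However, hydrolysis fast enough to matter should show up as low or declining product in the planned ten-second courses, so it does not yet warrant a separate experiment.

The work should proceed with one addition: measure isoleucine transfer on the same Asp-to-Ala variant, and apply the threefold criterion to the two amino acids on that protein. The wild-type rate then shows whether the variant is representative. The mutation may well prove neutral, but the risk of mistaking its effect for substrate discrimination is clearly too consequential to leave beneath a year's project.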